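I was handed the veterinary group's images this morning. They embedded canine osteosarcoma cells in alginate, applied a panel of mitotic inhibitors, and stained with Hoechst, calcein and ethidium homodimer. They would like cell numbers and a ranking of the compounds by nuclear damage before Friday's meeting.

I need to decide what counts as a cell. High-dose FDI-6 can leave cells Hoechst-negative without making them ethidium-positive. I don't know whether these compounds do that, but if so, my nuclear detector would discard the very damage I am ranking. I'll outline calcein bodies independently, add dead cells, and then look inside each for DNA. Every compound gets an undetectable fraction and a fragmented fraction, both out of all cells, with nuclear sizes reported alongside. I'll check apparently empty bodies using another DNA dye after fixation.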